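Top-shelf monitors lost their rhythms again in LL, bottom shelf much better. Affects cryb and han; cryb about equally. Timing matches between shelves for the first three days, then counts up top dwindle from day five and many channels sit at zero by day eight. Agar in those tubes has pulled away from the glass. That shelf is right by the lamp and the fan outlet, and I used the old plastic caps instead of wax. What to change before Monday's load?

The top-shelf food is almost certainly drying out. Shrunken agar and channels falling to zero point to dying flies, and the early agreement between shelves suggests their clocks were fine.

For Monday, I'll go back to wax, using fresh 5% sucrose, 2% agar, about 2 cm per tube, and checking each seal for pinholes. Prepared tubes can wait bagged in the fridge, then warm up until the condensation clears. I'll move the monitors away from the lamp and fan outlet, or baffle the draft, and add a water tray, aiming for 60 to 70% humidity.

Lamp heat could be contributing, so I'll log both shelves for a day beforehand with the lights on. If the top runs more than about half a degree warmer, I'll use only the lower shelves or switch to LEDs. Light levels need matching after any move, with genotypes spread across monitors. A few waxed and capped tubes left up top, weighed before and after the weekend, will show whether wax is enough.

For this run, I'll check the silent tubes for dead flies, use the bottom shelf for period and rhythmicity, and keep only days one to three from the top for phase. Dying flies mustn't be scored as arrhythmic.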